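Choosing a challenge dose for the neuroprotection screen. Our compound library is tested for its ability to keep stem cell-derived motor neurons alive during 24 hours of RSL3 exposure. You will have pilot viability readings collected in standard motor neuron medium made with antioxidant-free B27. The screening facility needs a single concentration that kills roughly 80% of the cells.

Most people would read the dose straight off the pilot curve. However, any β-mercaptoethanol in that medium can blunt even direct GPX4 inhibition and inflate your choice.

1. Check the recipe for thiols, because changing B27 leaves them in place.
2. Exchange the medium fully and dilute RSL3 without β-mercaptoethanol, because topping up only dilutes it.
3. Repeat the titration with and without the additive, using separate vehicle controls, because protection varies between laboratories.
4. Choose the dose from the curve without β-mercaptoethanol and screen in that medium, so the additive cannot conceal rescue.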